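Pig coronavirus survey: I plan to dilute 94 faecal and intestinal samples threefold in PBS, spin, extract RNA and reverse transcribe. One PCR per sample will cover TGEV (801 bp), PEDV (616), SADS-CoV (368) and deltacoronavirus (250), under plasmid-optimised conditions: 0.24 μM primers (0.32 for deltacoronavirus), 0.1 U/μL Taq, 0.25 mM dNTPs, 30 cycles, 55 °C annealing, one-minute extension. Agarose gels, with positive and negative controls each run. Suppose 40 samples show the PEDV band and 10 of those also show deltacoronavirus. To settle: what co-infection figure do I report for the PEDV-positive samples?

Report deltacoronavirus co-infection in 25% of PEDV-positive samples (10 of 40), with a 95% confidence interval of roughly 14–40% if the samples are independent. The denominator is 40 because the question concerns PEDV-positive samples. Across the whole survey, the same ten represent 10.6% (10 of 94).

Could sharing one tube have hidden many more double infections? PEDV amplification would have to exhaust the shared reagents or tie up the polymerase before the deltacoronavirus product became visible. Each target has its own primers, however, and the dNTPs and Taq are ample for two short products over 30 cycles. Deltacoronavirus also has the shortest amplicon and the highest primer concentration, both of which favour it, and the four pairs have already been optimised together. The 616 and 250 bp bands separate easily on agarose. Any losses should be mainly among weak positives near the detection limit, so competition is unlikely to shift the figure much relative to its sampling uncertainty.

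For the results, write: "Multiplex RT-PCR detected deltacoronavirus in 10 of 40 PEDV-positive samples (25%)."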